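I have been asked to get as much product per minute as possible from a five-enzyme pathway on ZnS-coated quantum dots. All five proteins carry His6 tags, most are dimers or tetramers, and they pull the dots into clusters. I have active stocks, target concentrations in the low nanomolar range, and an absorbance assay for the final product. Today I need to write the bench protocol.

My instinct is to pool the enzymes, but that could cost flux. Binding is fast and tight, so arrival order probably sets their neighbors. I will start with buffer and dots, then add enzymes in pathway order, 10 minutes apart. Going backward should be worse than pooling. In another tube, I will add a fifth of the dots before each enzyme, keeping 10 minutes between additions, since fresh surface may help further. Labs disagree on the benefit, so I will test both against premixed and dot-free triplicates, matching enzyme concentrations and final incubation.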